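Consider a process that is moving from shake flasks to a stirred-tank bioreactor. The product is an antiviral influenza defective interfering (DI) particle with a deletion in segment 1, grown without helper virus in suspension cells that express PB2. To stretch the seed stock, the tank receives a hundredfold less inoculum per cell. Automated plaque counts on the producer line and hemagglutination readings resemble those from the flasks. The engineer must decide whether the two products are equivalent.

Matching titers arise whenever particles grow equally well, and here they should grow with or without the DI segment, because the cells provide PB2. With a sparse inoculum, most cells first receive a single particle. If it lacks the segment, so do its descendants, which are counted but cannot interfere. Suppression can thus weaken more than tenfold at a normal titer.

To establish equivalence, run replicate RT-qPCR on released particles, with one primer across the deletion junction, and calculate DI copies divided by the mean copies of segments 5 and 8. A lower ratio with agreeing references suggests segment loss. Then compare interference in cells lacking PB2 at a challenge multiplicity of 0.01, counting released plaques on such cells too. A heavy challenge conceals differences.

If the tank product is weaker, screen production multiplicities tenfold from 0.1 to 0.0001, harvest each at its plaque peak, and choose by interference, supported by RNA and titer. Segment loss is inferred from limited bulk RNA evidence, so verify the choice at full scale.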